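When does a matching label prove identity? Today's reading concerned mice inoculated with Staphylococcus aureus. Recovered colonies are commonly identified from seven conserved genes, but purchased mice may already harbor a strain that matches at all seven. An inoculation that failed entirely can then look like a complete success. The test cannot distinguish the intended population from any other that happens to share the label.

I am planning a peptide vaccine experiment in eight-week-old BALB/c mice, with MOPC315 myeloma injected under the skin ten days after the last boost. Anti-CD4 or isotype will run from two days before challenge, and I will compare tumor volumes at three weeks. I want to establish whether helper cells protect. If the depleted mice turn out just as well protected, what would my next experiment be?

CD4 is my seven-gene type, and I too have assumed that only one population in the mouse has it. The difference is that I would be injecting the second population myself, and my reagent could kill it. Small tumors might then reflect antibody treatment standing in for lost immunity, and I would write off helper cells by mistake.

There is thin but pertinent evidence: MOPC315 reportedly expresses CD4, and its slower growth under anti-CD4 probably follows from that. I should screen it first, staining the challenge stock and freshly recovered tumor with the depleting clone, alongside isotype and splenocyte controls. If it stains, earlier dosing is no dependable escape, since antibody lingers. I will instead transfer negatively selected T cells from vaccinated donors into naive mice, with and without the CD4 subset, include cells from control donors, and challenge recipients that have never received anti-CD4.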